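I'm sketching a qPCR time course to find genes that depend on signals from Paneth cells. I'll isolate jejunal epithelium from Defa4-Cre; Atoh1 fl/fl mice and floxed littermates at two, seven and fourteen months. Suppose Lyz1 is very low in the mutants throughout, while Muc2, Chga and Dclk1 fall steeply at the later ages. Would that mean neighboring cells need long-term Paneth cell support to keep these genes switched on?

Those three transcripts mark goblet, enteroendocrine and tuft cells, so my first reading should be that the cells themselves are gone. All of them need Atoh1, and in this cross the ablation extends with age to the whole secretory compartment of the small intestine. Bulk qPCR can't distinguish a cell that has turned a gene down from a cell that isn't there. Nor would their disappearance show that they depend on a Paneth cell signal.

I therefore need cell counts at every age. Before isolating epithelium, I'll fix a piece of jejunum and a piece of colon from each mouse. Both get Alcian blue/PAS and staining for lysozyme, chromogranin A and DCLK1. I expect the older mutants to lack these lineages in the jejunum while still specifying secretory cells in the colon. If the littermates look equally depleted, I'll look to age, inflammation or my staining.

The two-month group gets the same checks, since youth doesn't guarantee specificity. I'll search for Paneth-dependent genes only at ages where the other lineages are intact, and analyze the rest as small intestinal secretory cell loss.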